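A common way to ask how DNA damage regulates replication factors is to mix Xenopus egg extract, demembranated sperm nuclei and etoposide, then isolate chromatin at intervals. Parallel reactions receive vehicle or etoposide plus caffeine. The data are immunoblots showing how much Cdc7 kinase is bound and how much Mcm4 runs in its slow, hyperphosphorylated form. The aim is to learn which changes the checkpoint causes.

The Mcm4 shift reflects a balance. Cdc7 adds phosphates, and protein phosphatase 1 (PP1), recruited by checkpoint kinases, removes them. Cdc7 is normally in excess, so extra PP1 alone changes little.

Now consider the starting material. Topoisomerase II loads rapidly onto decondensing sperm chromatin, and etoposide present at this stage traps it. The nuclei stay small and bind less Cdc7, independently of the checkpoint and probably because assembly and import suffer.

With less kinase opposing it, PP1 can win. Caffeine blocks the checkpoint, allowing the remaining Cdc7 to restore the shift. A caffeine-reversible loss therefore probably needs both effects, and rescue establishes only that the checkpoint is necessary. It follows that nuclei should form before they meet the drug.

1. Incubate sperm in extract at 23 °C, confirm nuclear formation microscopically, and add 300 µM etoposide or vehicle at about 30 minutes. Adjust for each extract, since replication follows shortly.
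2. Alongside, make additions at 0 and 15 minutes, running every condition with and without 5 mM caffeine.
3. Isolate chromatin 40, 60 and 90 minutes after sperm addition.
4. Measure nuclear size and blot for topoisomerase II, Cdc7, Mcm4 and PP1. Confirm separately that late addition activates the checkpoint.
5. Split the Mcm4 band into equal upper and lower halves. Percentage hyperphosphorylation is 100 × upper signal / total signal.
6. Assess rescue for each readout. If Mcm4 recovers but Cdc7 does not, report checkpoint-independent Cdc7 loss and a checkpoint-dependent fall in phosphorylation.

This reasoning predicts normal nuclei and a normal shift after late addition, although the checkpoint alone might suffice where Cdc7 is limiting. The timing evidence is qualitative and results from other laboratories are mixed, so use the timing series to check that it holds in your extract.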